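Light from a bystander is easily credited to the target when both reach one detector channel. In two-colour brain imaging, stray violet from the lamp intended for a red indicator can excite a green one. Its glow enters the red frames, making the two signals seem more closely linked.

In plant microscopy, chloroplasts' natural fluorescence can form a green outline resembling a fluorescent tag. A protein then appears to occupy the chloroplast envelope, although the light comes from the organelle itself.

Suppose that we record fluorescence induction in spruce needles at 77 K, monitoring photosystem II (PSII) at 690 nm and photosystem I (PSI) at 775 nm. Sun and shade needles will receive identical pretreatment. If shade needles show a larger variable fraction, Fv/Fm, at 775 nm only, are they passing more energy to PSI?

PSII is the likely bystander. Like the green indicator, it could exaggerate a link, and like the chloroplast's glow, it belongs to the specimen, so no lamp repair will remove it. Shade needles might simply contribute more direct PSII light.

In flowering plant leaves, PSII's extended tail outruns the PSI band, so contamination and Fv/Fm dip near 750 nm before rebounding. Spruce needs its own check. For both needle types, measure Fv/Fm at 690 nm and every 10 nm from 730 to 780, plus the maximum fluorescence spectrum, Fm. Detect PSI at the dip, fit the curve with PSII's share modelled as a smooth tail divided by Fm, and claim greater transfer only if the difference survives correction.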